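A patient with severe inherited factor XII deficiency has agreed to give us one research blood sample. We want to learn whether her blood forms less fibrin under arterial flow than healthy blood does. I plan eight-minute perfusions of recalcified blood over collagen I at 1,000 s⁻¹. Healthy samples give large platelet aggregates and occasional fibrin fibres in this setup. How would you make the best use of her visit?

Add a downstream collagen spot overlaid with about 500 pM tissue factor, and make it your primary readout. Healthy blood barely clots on collagen alone, leaving little room to see a deficit, while fibrin on immobilised tissue factor can still rely partly on factor XII. Report control minus patient coverage on both surfaces, with baselines. Evidence is sparse and other groups' findings are mixed, so rehearse with healthy blood: tune the coating until fibrin accumulates mainly at four to eight minutes, and confirm that corn trypsin inhibitor lowers it.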